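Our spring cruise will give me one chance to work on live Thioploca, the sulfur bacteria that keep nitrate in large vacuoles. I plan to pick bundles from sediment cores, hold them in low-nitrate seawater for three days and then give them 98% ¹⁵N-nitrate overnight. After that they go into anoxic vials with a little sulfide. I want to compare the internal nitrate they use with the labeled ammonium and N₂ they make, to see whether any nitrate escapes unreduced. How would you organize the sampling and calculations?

Reserve filaments at time zero so that you can measure what fraction of their stored nitrate is ¹⁵N. You cannot collect those samples afterward, and without them unlabeled products would look like escaped nitrate.

In the marine diatom Skeletonema marinoi, starvation and reloading with nearly pure tracer can leave the store only about half labeled, so labeled products understate the nitrate converted. That is established for a diatom, and you should regard the labeling of your Thioploca as unknown until it is measured.

1. Wash the loaded bundles gently in nitrate-free NaCl solution matched to the salinity of your seawater. Tracer left outside the cells would make the store seem more enriched than it is.
2. Take three samples as the incubation begins, centrifuge them and freeze the pellets at -20°C. Repeat this for every batch you load.
3. Incubate the rest, sampling stored nitrate and products in triplicate at each time. Check that the store does not refill, since the calculation assumes a constant isotope fraction.
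4. Ashore, measure total nitrate in the pellets with a NOx analyzer, which counts both isotopes. Measure their ¹⁵N-nitrate by the cadmium/sulfamic acid assay, running a standard of known enrichment alongside.
5. Calculate f by dividing time-zero ¹⁵N-nitrate by time-zero total nitrate.
6. Divide the ¹⁵N formed in each product by f, counting N₂ as nitrogen atoms. Add the results and compare them with the stored nitrate lost.

Suppose a vial loses 500 nmol of nitrate and yields 330 nmol of ¹⁵N in products. With f at 0.70, the products represent about 470 nmol, leaving only 30 nmol to explain. With f matching your tracer, nearly all of the original gap would remain and would point to other sinks or measurement losses.

Pack three extra tubes per loading, and pursue leakage only for the shortfall left after dividing by that batch's f.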